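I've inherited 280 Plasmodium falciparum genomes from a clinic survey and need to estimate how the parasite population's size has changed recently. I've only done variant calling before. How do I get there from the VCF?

I'd find segments shared identical by descent with hmmIBD, then estimate recent effective population size with IBDNe.

- Keep biallelic core-genome SNPs with minor allele frequency above 1%, dropping samples and sites over 10% missing.
- Retain monoclonal infections (Fws at least 0.95 in moimix) and export haploid calls.
- Run hmmIBD, keep one isolate per clonal group, and separate distinct populations.
- Mask sharing peaks around selected loci such as pfcrt.
- Convert segments to IBDNe format at 15 kb per cM, and run with a 2 cM minimum.

Trust broad trends over roughly 5 to 50 generations more than absolute numbers, and check the bootstrap intervals. Close relatives may cause a false dip near generation 20. This may not hold everywhere, so test any dip by dropping one isolate per pair sharing over half, then a quarter, of the genome.

Calculate Fws first, since mixed infections could halve your sample. With under about 100 left, recover dominant strains using DEploid.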